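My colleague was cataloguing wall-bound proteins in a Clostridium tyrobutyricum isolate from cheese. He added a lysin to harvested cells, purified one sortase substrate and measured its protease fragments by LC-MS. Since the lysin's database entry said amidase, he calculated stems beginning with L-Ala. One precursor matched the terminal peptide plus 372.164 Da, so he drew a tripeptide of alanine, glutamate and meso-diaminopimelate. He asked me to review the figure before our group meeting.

The match supports the composition, but the order in the figure came entirely from the database entry. Take L-Ala off a tetrapeptide and the same formula remains, now with D-Glu first and D-Ala last. His candidate list never offered that answer.

It deserves consideration because the lysin may cut somewhere other than predicted, and harvested cells retain enzymes that can trim its products. For intact C. difficile treated with CD27L, it is the preferred reading. Support beyond that preparation is lacking, so he should test it in his isolate.

I would have him repeat the search with 71.037 Da subtracted per stem, looking especially for the alanine-free addition of 301.127 Da. The deciding step is to fragment the original precursor. Losses of 71.037 and 200.080 Da would support his drawing. Loss of 129.043 Da with alanine retained, y ions shifted by 243.122 Da and loss of 89.048 Da would put glutamate first and alanine last. He needs several consistent ions that cannot come from the protein's own residues.

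Until then, the figure should show both orders as unresolved.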